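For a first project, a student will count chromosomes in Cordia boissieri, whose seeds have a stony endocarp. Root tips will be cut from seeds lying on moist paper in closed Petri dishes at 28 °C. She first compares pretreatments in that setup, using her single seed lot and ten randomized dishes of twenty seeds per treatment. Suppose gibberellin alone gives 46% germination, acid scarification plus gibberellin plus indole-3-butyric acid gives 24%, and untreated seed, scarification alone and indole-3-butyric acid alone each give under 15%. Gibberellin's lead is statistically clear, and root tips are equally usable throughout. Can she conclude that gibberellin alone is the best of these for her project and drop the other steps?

What she needs is a supply of usable root tips, so I want to know whether anything between treating a seed and cutting its root could make the 46% misleading.

I start with the pretreatment. Acid might penetrate the endocarp and injure embryos, or opening the endocarp might admit an excessive hormone dose. Indole-3-butyric acid might also inhibit radicle growth. Any of these could explain the combination's 24%, and her treatments cannot separate them. Nor do they show how scarification plus gibberellin would perform without the auxin. But she is choosing among the treatments tested, and that choice doesn't require a mechanism.

Then the seeds go onto paper. In a closed dish, carried-over hormone or acid residue stays near the seed, whereas in soil it could drain away or be adsorbed. The ranking might therefore differ in a nursery. Her root tips, though, will come from these same dishes and conditions at 28 °C, so any such effect belongs in the comparison. Seed lots can differ in dormancy too, but she has only one and has tested it directly.

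Could a mouldy or dry dish have produced the lead? With ten randomized dishes per treatment and a statistically clear difference, that is implausible. The totals are 92 germinated seeds out of 200, against 48 for the combination and fewer than 30 for each of the others. The last place to lose that advantage is at harvest, if the extra seedlings give poor material for chromosome spreads, but the tips are equally usable throughout. Gibberellin alone thus yields nearly twice the material of the runner-up with less handling.

I see no appreciable risk in dropping scarification and indole-3-butyric acid. Gibberellin alone is the best of these treatments for her seed lot and setup, and she should go ahead with it.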